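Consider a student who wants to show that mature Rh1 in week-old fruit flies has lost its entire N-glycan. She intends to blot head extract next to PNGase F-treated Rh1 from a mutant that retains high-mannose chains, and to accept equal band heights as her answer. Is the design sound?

The design is incomplete, because equal heights exclude a last sugar only if the gel can resolve it. Limited evidence shows that Endo H-treated Rh1, which retains one GlcNAc per site, can run slightly above PNGase F-treated Rh1. The sugar is the probable explanation, though the asparagine-to-aspartate change made by PNGase F is another. She should digest the mutant protein fully with each enzyme and run the stopped reactions individually and combined. A reproducible doublet makes her comparison informative, though short of chemical proof. Given a single band, she should improve the separation or use mass spectrometry.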